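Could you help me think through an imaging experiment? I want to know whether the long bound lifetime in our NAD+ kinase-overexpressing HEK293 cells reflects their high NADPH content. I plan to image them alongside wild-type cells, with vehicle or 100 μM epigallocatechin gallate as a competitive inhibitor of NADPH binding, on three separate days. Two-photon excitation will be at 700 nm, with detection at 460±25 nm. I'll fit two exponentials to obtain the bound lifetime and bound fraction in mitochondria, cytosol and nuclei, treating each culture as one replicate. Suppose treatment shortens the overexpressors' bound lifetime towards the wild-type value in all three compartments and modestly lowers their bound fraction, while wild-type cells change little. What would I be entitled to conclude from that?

Let's start with what the fit sees. NADH and NADPH both emit in this window, and the bound lifetime blends their contributions, with bound NADPH generally longer lived. If we displace NADPH from its enzymes, the remaining bound pool becomes richer in NADH, so its lifetime shortens and the bound fraction falls. We would expect the largest change where NADPH contributes most, which matches your supposed result.

Now, could epigallocatechin gallate be acting on NADH instead? It is hardly a perfectly selective compound at 100 μM. But preferentially displacing the shorter-lived NADH should lengthen the remaining bound lifetime, and displacing both equally should leave it about the same. General quenching, or a change in NADH fluorescence large enough to explain the shift, should also show clearly in wild-type cells, where NADH contributes proportionally more. Their small response makes those explanations unlikely.

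We might also consider oxidative stress from the compound consuming NADPH. That could contribute, but it would still shorten the lifetime by removing bound NADPH, so it affects our account of how the drug works more than our assignment of the signal.

We would therefore be entitled to conclude that the results strongly support enzyme-bound NADPH as the source of the overexpressors' longer lifetime in all three compartments. Raising NADPH genetically lengthens it, and opposing NADPH binding reverses that, with the expected fall in bound fraction. The lifetime reports the balance of bound NADPH to bound NADH, so we would need a biochemical assay to state total NADPH content.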